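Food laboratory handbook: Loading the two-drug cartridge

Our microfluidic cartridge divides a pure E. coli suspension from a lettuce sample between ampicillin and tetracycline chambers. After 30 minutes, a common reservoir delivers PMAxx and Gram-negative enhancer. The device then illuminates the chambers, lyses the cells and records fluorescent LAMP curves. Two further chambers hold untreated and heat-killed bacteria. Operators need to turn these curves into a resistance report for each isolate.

The usual practice is to give every chamber the same mix and call lost amplification susceptible. However, ampicillin followed by enhancer can let dye silence resistant bacteria, and neither built-in control would reveal it.

1. Supply dye separately to each drug's chambers. Removing enhancer everywhere can make tetracycline-susceptible isolates appear resistant, probably because their membranes stay intact.
2. Load known resistant and susceptible strains, each with and without drug. Try no dye, 25 µM PMAxx alone, and PMAxx with 1× enhancer, because only exposed cells reveal the interaction.
3. Adopt the mix that keeps the exposed resistant curve near the untreated curve while suppressing the susceptible one. Expect to omit enhancer for ampicillin and include it for tetracycline. This expectation rests on few strains, so verify it on the cartridge.
4. Reserve chambers for both drug-exposed strains on every run, plus a no-template reaction. Report control failures, or ampicillin negatives obtained with unvalidated enhancer, as indeterminate and repeat them.
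5. Compare calls with broth microdilution before relying on them, because dye entry does not prove death.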